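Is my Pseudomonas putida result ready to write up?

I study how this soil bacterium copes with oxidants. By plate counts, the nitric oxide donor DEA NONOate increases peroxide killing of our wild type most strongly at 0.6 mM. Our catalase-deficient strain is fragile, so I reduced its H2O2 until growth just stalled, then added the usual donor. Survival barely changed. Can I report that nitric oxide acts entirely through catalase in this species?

Best answer: A plate count records the balance of everything nitric oxide does, and each effect has its own dose response. In E. coli K-12, a little donor shuts down respiration and thereby promotes Fenton damage. Nearly complete catalase inhibition takes roughly twenty times more, a dose that also protects cells, possibly by binding iron. Remove catalase, and that protection can offset the already saturated respiratory effect. Your unchanged survival could be such a cancellation.

You need to reduce the donor as well. For catalase-deficient E. coli, the starting pair is 0.06 mM donor with 0.5 mM H2O2. Neither those numbers nor the protection can be assumed for P. putida, so use an oxygen electrode to find the lowest donor dose that stops respiration. Test from there to fivefold higher, plus zero and your original dose. Cross these with zero H2O2 and levels around your growth-stalling concentration.

Plot I = log10[S(both) / (S(donor) × S(H2O2))] against donor dose, where S is the surviving fraction. Reproducibly negative values reveal sensitization without catalase. Report no other detectable target only if the whole grid lacks it.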